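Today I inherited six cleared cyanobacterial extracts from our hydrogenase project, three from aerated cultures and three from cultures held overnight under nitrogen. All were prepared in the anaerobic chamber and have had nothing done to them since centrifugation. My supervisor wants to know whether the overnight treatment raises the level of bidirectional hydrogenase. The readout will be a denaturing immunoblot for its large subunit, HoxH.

A band on this blot arises when antibody binds a polypeptide that has been unfolded in SDS, separated by size, and transferred to a membrane. Within the linear range, its intensity reflects how much HoxH was loaded.

Untreated supernatants do cause trouble when the signal depends on continued catalysis. If I were following H₂-dependent viologen reduction, the chamber alone might not keep the enzyme working, so I would desalt without oxygen and follow with 2.5 mM reduced glutathione. But my readout is denaturing, and stalled enzyme will give the same band as active enzyme. Neither step has anything to rescue here.

So I will use the extracts as they are. I will determine protein, heat aliquots in reducing sample buffer, and load equal amounts, with a dilution series to confirm that the signal is proportional. After normalizing each band to a total-protein stain, I will compare the two sets of cultures. I will describe the result as relative HoxH abundance in the soluble fraction.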